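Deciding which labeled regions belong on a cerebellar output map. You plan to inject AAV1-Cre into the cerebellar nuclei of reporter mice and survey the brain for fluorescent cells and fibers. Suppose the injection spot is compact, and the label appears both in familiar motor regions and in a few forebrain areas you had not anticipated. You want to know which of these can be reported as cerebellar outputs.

A compact spot cannot settle this. These injections tend to infect some parabrachial neurons directly even when they look contained, and very little Cre is needed to activate a reporter. Label in regions with parabrachial input, including the amygdala, reuniens and suprachiasmatic nucleus, may therefore have a source outside the cerebellum. Adding mice does not resolve the question, since the leak can happen every time.

Examine the whole parabrachial nucleus on the injected side, then its targets and the nuclei bordering your injection. Fluorescent parabrachial cells are not proof of a leak by themselves, because the cerebellum also projects there. Compare your map with conventional tracing.

When a conclusion rests on a parabrachial target, co-inject a differently colored marker that needs no Cre and does not cross synapses. Marked parabrachial cell bodies suggest leakage or retrograde uptake. Finding none makes leakage less likely, although trace infection remains possible.

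Report established targets, such as the red nucleus and motor thalamus, normally. List the unexpected regions as unresolved until an independent method, such as retrograde tracing of each proposed step, confirms them.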